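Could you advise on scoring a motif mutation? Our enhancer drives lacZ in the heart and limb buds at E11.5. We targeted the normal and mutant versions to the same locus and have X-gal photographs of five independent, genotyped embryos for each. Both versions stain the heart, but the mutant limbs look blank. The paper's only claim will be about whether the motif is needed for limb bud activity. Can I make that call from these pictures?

Yes, ordinary whole-mount scoring suits this question. Intact embryos become unreliable when you want to declare the liver inactive or describe an enhancer as heart-only. Liver stain can be overlooked or credited to the heart, probably because the liver has its own colour and lies just below it. Those claims call for sections prepared without xylene. Your claim concerns limb buds, which are pale and project from the body in plain view, so that source of confusion is absent.

Check that the two groups are matched for stage and staining time. Hide the construct labels, then have someone score forelimbs and hindlimbs on both sides, noting the position and strength of any stain. Report positive embryos over scorable embryos for each version. With targeted integration, the convention is that at least two independent embryos must share a pattern.

The retained heart signal is useful because it shows that the reporter and staining worked in the mutants. If blinded scoring confirms consistent loss from their limbs, conclude that the motif is required for detectable limb activity at this stage.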